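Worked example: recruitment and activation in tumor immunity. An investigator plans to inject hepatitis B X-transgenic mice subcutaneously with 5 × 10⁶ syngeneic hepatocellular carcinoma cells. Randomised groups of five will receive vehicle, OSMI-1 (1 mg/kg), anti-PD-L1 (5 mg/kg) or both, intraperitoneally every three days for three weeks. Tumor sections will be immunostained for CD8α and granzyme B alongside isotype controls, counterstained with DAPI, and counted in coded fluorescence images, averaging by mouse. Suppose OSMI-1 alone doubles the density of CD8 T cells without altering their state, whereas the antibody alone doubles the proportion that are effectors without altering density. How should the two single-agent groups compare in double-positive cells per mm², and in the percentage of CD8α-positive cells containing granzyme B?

Both readouts depend on CD8α identifying T cells, so widespread staining of tumor cells would inflate the count and dilute the granzyme B-positive percentage. However, hepatocellular carcinoma cells are epithelial and are not expected to express CD8α. Isotype controls would reveal general background, and small lymphocytes with membrane staining look quite different from large carcinoma cells. The counts can be taken at face value.

Double-positive density equals CD8 cell density multiplied by the effector fraction. For illustration, let vehicle tumors contain 100 CD8 cells per mm², of which 20% contain granzyme B, giving 20 double-positive cells per mm². OSMI-1 gives 200 cells at 20%, or 40 per mm². Anti-PD-L1 gives 100 cells at 40%, also 40 per mm².

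The two single-agent groups should therefore have about the same double-positive density, each twice that of vehicle. The percentage containing granzyme B should be twice as high with anti-PD-L1 as with OSMI-1, which stays at the vehicle level. It is the percentage that distinguishes activation from recruitment.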